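Chloroform and methanol, on cat faeces! Apparently DNA extracted directly can carry enough PCR inhibitors to hide intestinal parasites, and washing the faeces with these solvents before extraction reduces the problem, although it doesn't always eliminate it.

I also read about enzymes that detect a diatom sugar polymer. They can give nothing in concentrated, desalted medium until the polymer is purified further, possibly because other sulfated polymers inhibit them. In both, material that looks ready to assay still contains something that obstructs the assay.

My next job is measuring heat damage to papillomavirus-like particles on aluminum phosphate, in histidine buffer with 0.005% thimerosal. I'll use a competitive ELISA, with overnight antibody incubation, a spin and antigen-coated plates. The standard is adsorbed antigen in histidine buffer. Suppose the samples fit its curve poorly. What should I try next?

My clear supernatant would look ready too, but it would still hold thimerosal, which the standard lacks. In the poliovirus-like particle assay, that lowers maximum signal and changes the slope, probably by acting on the coating antigen or antibody. If mine behaves similarly, I wouldn't get false negatives. Faint wells would count as extra antigen, and I could miss real damage.

That is only a suspicion for my antigen, so I'll first compare unheated curves with and without thimerosal, fitted freely. Interference should show as differing plateaus or slopes. If it does, I'll match the reference instead of attempting a cleanup. I'll run the identical formulation, thimerosal included and kept at 4 °C, beside the heated samples at the same dilutions, fix its plateaus and slope, and calculate 100 × reference EC50/sample EC50.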